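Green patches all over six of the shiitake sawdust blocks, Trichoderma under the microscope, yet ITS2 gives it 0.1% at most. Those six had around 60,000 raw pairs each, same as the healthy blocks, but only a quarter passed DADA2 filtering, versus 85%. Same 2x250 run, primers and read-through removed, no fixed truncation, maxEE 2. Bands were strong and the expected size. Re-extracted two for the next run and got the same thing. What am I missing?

The Trichoderma is most likely in the three quarters of reads you filtered out, and sliding window trimming should recover it. Its ITS2 forward reads can collapse in quality about halfway along, and the bad tails make them fail maxEE 2 or merging. Strong bands, normal raw counts and heavy losses confined to green blocks all fit, and re-extracting would change nothing.

You can test this with the data you have.

1. Look at the reads before filtering. Take one affected sample, dereplicate the first 100 bases of the forward reads and BLAST the most abundant sequences. Compare its quality profiles with a healthy block too, looking for a sudden drop. Plenty of Trichoderma before filtering and almost none after merging settles it.

2. After primer removal and before filtering, run Trimmomatic in paired mode with SLIDINGWINDOW:5:20. This cuts each read where its mean quality over five bases first falls below 20. Filter the surviving pairs with truncLen = 0, maxEE = c(2, 2), truncQ = 2 and minLen = 50, then relearn errors, denoise and merge. Loosening maxEE alone is unlikely to help, because the bad tails still obstruct merging. Follow the Trichoderma count through merging, and check that the green blocks now keep about as many raw pairs as the healthy ones.

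3. Compare genus counts with and without trimming, since long amplicons can lose their overlap. If they drop out, or read 2 is beyond rescue, trim more gently or use the trimmed forward reads alone. That should be enough for the genus. Process all the blocks the same way so they remain comparable.

If Trichoderma is scarce even in the untrimmed reads, look at amplification. Check your exact primers against Trichoderma references, and try a polymerase suited to GC rich templates, or 3 to 5% DMSO. Make sure the extracted material came from the green patches and was bead beaten, because spores can resist lysis. A Trichoderma specific qPCR is a good fallback if you need amounts.

It is also worth culturing a patch now. Its DNA gives you a positive control for the next run, and sequencing tef1 and rpb2 will identify the species, which ITS2 often cannot do in this genus.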